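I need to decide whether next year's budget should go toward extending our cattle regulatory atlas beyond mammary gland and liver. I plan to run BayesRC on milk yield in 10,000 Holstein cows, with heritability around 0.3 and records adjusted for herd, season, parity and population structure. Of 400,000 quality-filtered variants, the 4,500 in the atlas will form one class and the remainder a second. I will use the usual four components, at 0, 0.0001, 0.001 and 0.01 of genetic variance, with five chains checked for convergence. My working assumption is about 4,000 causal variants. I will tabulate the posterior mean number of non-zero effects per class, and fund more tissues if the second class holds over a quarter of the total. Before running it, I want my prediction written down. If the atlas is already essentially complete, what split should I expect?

A complete atlas would put nearly all 4,000 causal variants in the first class, but my table will count effects the model cannot exclude as well as those it detects. A variant in the smallest non-zero component explains 0.00003 of phenotypic variance. With 10,000 cows, that adds only about 0.3 to its expected chi-square, so its inclusion will depend mostly on its class's mixing proportions.

Defining a second class also gives it its own prior. The usual flat Dirichlet has no special preference for an empty class, and posterior means must stay above zero. Just 0.1% of 395,500 variants is about 400 effects. If the atlas is credited with 3,000, my threshold falls at 1,000 outside it, only 0.25% of that class.

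There is a limit, though. A thousand of the smallest effects would carry a tenth of the genetic variance, and this many cows should give some information about that total. So I should not expect the split simply to follow class size. The difficulty is that long Holstein haplotypes let outside variants stand in for atlas variants, making modest leakage cheap. Meanwhile, the model can describe the atlas with fewer, larger effects, shrinking my denominator. Adjusting for herd and structure deals with other problems, and five agreeing chains would only show that they found the same posterior.

My written prediction is that a complete atlas will still leave hundreds of effects, possibly over a thousand, in the second class, against a few thousand in the first. My rough central guess is 85 to 15, but a second-class share above a quarter is plausible with nothing missing. I am confident about the spurious count being substantial and much less sure of its size, which depends on linkage and the true effect distribution.

I will not tie the budget to the quarter rule as it stands. I will first simulate phenotypes on these genotypes, with all 4,000 causal variants inside the atlas and then with a quarter outside, and run the identical analysis. The real split will count toward funding only if those cases separate.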